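Reading hastily, I would count all the RNA on a nitrocellulose membrane as protein-bound, since the membrane supposedly catches protein and passes free RNA. But some products keep free RNA too, by an unknown mechanism, inflating the signal.

Likewise, the growth factor FGF1 can cling to agarose beads meant merely to carry its receptor, so a defective receptor seems to bind well. In both papers, the apparatus does some of the holding that gets attributed to the sample.

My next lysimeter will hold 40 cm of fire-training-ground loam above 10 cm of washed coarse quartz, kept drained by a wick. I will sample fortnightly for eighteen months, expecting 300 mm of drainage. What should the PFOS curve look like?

I too have a supposedly neutral material that could collect my analyte. The quartz is my membrane, although its air-water interfaces do most of the collecting. At roughly 65 mm of drainage per centimetre, uncertain severalfold, breakthrough needs about 650 mm. I should expect a low curve that may never reach its main rise, and that I could mistake for retention by loam.

To see the soil's own release, I need the delay below about 30 mm. I'll therefore try fine stainless mesh on a perforated plate in place of the sand. I'll test the base, wick included, with PFOS and bromide under unsaturated flow, because flooding removes the interfaces. Anything left beneath the soil gets extracted at the end, along with its pore water.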